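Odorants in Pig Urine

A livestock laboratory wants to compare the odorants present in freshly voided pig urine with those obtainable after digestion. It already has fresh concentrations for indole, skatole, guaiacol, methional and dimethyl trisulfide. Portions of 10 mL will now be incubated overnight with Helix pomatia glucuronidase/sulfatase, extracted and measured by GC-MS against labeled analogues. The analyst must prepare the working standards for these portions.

A quick analysis would probably report the sulfur compounds by extrapolating beyond the highest calibrator. Seeing no group to conjugate, the analyst would leave their standards at fresh urine levels. Structure is a poor guide here, since digestion of human urine raises both methional and dimethyl trisulfide by an order of magnitude or so. Indole and guaiacol rise several hundredfold, while skatole only about triples.

Those human values have a narrow basis, and for pigs they serve only as first guesses. Establish the actual increases as follows.

1. Digest urine from several animals separately, alongside an enzyme blank and urine incubated without enzyme.
2. After incubation, add each label in an amount equal to fresh concentration × 10 mL × the provisional increase.
3. Repeat with a revised spike whenever the analyte-to-standard ratio falls outside 1:5 to 5:1.
4. Use the median digested concentrations to formulate a mixture reserved for digests, aiming at 1:1.

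Recheck the amounts if the feed or enzyme changes. An increase in a sulfur compound does not establish that the animal excreted it as a glucuronide.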